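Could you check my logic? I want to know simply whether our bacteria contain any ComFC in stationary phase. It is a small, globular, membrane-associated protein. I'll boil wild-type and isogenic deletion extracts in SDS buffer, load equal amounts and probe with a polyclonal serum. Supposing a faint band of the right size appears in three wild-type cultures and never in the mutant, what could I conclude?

A faint polyclonal band makes most people suspect cross-reaction, but its absence from the mutant answers that. I also paused over the heating, since a routine temperature step can deplete one sensitive component and leave the rest looking untouched. ComFC can disappear altogether from blots of boiled extract, despite its size and fold. A missing band would therefore need an unheated comparison before you blamed low expression.

For that loss to mislead, however, your conclusion must rest on absence or on amount. Yours rests on a specific band being present. Boiling may well have dimmed it, but recovering more signal would only give the same answer. Run the blot as planned and, given that result, report that stationary-phase cells contain ComFC.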